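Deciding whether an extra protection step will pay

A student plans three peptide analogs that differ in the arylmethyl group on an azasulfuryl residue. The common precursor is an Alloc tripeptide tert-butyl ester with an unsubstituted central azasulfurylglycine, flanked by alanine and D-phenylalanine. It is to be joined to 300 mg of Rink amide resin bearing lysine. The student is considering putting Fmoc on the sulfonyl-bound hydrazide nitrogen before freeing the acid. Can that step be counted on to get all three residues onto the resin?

A quick coupling of the unprotected acid, followed by a negative Kaiser test, could be scored as a success when most chains are two residues short. With the sulfonyl-bound hydrazide nitrogen unsubstituted, such a fragment can deliver mainly its N-terminal residue, which consumes the resin amine just as the whole fragment would. Evidence for this is thin, coming from the N-terminal Fmoc version with these same neighbors and this resin. Deprotonation of the nitrogen may start the loss, or the fragment may cyclize while an amino acid impurity couples.

Although the cause is unsettled, the answer for this fragment is yes. With Fmoc on that nitrogen and Alloc on the N-terminus, it is incorporated intact.

1. Treat the ester with Fmoc-OSu (1.3 equivalents) and sodium carbonate (1.5 equivalents) in aqueous dioxane for 1 hour at 0 °C and 18 hours at room temperature. Budget for two columns and the loss of about a third of the material.
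2. Free the acid with 1:1 TFA/dichloromethane for 1.5 hours.
3. Couple with 1.25 equivalents each of acid, diisopropylcarbodiimide and HOBt in DMF for 18 hours, then cap. Cleave a sample for LC-MS.
4. Remove Fmoc with two 30-minute treatments of 20% piperidine, and divide the resin into three.
5. Swell each portion in DMF and add 40% aqueous tetraethylammonium hydroxide and the chosen arylmethyl bromide (3 equivalents each) for 18 hours. Expect half to three-quarters monoalkylation, usually with some dialkylation.
6. Remove Alloc with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents), twice for 2 hours. Wash with 0.5% sodium diethyldithiocarbamate before extending the chains.

The student should accept the cost of protection and begin the alkylations once LC-MS shows the mass of the intact product.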